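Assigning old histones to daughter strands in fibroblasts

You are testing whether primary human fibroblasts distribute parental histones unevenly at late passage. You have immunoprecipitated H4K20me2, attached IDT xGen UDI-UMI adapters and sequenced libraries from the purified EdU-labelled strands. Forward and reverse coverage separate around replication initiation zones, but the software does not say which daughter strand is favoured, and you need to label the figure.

Score the data as (R − F)/(R + F), taking R and F from reverse and forward read 1 alignments that have not already been swapped. Your adapters are reported to yield the nascent strand's complement, so the conventional score would put both labels the wrong way round. After correction, a positive right flank means leading-strand enrichment. Evidence for the reversal is limited, so verify it with identically prepared H4K20me2 libraries from MCM2-2A mouse cells. If those appear to favour the lagging strand, your sign is inverted.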